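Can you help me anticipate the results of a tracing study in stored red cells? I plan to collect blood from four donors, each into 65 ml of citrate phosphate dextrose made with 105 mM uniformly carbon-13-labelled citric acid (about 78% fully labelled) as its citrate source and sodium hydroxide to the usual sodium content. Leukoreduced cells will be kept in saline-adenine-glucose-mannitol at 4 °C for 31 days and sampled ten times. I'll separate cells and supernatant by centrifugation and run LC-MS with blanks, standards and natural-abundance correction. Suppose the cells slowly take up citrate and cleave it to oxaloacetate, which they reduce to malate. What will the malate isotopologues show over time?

Citrate cleavage sends two carbons to acetyl-CoA and four to oxaloacetate, and reduction to malate keeps all four. Fully labelled citrate therefore gives M+4 malate. Mature red cells lack mitochondria, so there is no TCA cycling to reshuffle the label, and exchange with fumarate leaves the mass unchanged. If the remaining 22% of your tracer is mostly M+5, it will give M+3 or M+4, depending on where the unlabelled carbon sits. Residual anticoagulant carried into the additive should supply ample citrate for slow uptake.

Expect malate to start almost entirely as M+0, followed by a gradual rise in M+4, a smaller accompanying M+3 signal and a falling M+0 fraction.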